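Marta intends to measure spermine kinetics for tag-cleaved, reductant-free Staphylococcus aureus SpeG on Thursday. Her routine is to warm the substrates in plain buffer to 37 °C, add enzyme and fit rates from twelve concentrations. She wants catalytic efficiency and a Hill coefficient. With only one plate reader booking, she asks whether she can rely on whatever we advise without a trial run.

These constants depend heavily on protocol. Combining spermine pre-incubation, detergent, cooling, less enzyme and more acetyl-CoA raises apparent efficiency over a thousandfold and makes the curve hyperbolic.

Marta should store enzyme with 4 mM spermine in buffer containing 0.01% Triton X-100, assay about 1 nM at 22 °C and start with acetyl-CoA to 1 mM. She can rely on that combination, although the decisive ingredient is unknown. Linearity at low spermine and the effect of holding time need checking. She should begin Thursday with those checks, assay enzyme stored polyamine-free identically, and report her conditions and mixing order.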